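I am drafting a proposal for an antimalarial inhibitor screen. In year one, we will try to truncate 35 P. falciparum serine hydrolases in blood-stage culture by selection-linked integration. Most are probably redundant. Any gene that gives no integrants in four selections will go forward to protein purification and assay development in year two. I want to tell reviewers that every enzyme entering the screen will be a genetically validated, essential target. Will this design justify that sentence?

No, it will give you candidates. This kind of disruption can fail again and again for dispensable genes, and when those greatly outnumber essential ones, they can supply most of the failures. Suppose three of your genes are essential and one in eight of the other 32 resists disruption. You would develop seven assays, four of them for enzymes the parasite can live without. Include known dispensable targets to estimate your real rate.

Put a validation stage before protein production. Label the failures undetermined and check whether verified knockouts already exist. For the remainder, remove the catalytic region by inducible DiCre excision in synchronous rings, keeping an uninduced control. Verify the deletion by PCR and, where detectable, disappearance of the protein. Then measure multiplication over four cycles, preferably in independent clones.

Rewrite your sentence as: "Genes that resist disruption will be shortlisted for conditional knockout, and those whose verified inactivation stops asexual proliferation will enter the screen." Commit the assay budget only to enzymes that pass.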